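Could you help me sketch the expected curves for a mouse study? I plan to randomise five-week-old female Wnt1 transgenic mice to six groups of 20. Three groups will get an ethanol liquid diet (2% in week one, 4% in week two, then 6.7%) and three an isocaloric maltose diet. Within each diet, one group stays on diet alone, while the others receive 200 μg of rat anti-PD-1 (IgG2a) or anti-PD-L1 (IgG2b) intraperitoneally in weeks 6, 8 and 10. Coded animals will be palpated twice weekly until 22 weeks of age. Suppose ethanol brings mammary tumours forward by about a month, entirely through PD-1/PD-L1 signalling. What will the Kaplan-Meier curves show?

Let's put age along the bottom and the fraction without a palpable tumour up the side. Each step records a lump reaching a few millimetres, so we are measuring initiation and early growth together. Palpating twice weekly easily resolves a month.

Could rat immunoglobulin or the injections move those steps by themselves? We have no isotype group, but three brief injections would need to shift an oncogene-driven tumour by weeks, which is unlikely. We also give the same antibodies on maltose, so a general effect should appear there too. If checkpoint signalling were irrelevant, we would expect the ethanol gap to persist within each antibody treatment.

We should also consider coverage. Dosing spans only four weeks, and anti-rat antibodies may speed clearance of later doses. Still, blockade should last for some weeks within the period when tumours are developing. Any ethanol effect before or after that could leave a small gap, but is unlikely to hide the rescue.

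So we draw ethanol alone falling first, about four weeks left of maltose alone. Both ethanol-plus-antibody curves move right, close to their maltose-plus-antibody partners, with little difference between anti-PD-1 and anti-PD-L1. The treated maltose curves lie on the untreated maltose curve, or somewhat to its right if the pathway also helps ordinary Wnt1 tumours. Many mice in the later curves may still be tumour-free and censored at 22 weeks. The signature we want is the diet gap shrinking under blockade, although 20 mice per group will not cleanly distinguish complete from partial rescue.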